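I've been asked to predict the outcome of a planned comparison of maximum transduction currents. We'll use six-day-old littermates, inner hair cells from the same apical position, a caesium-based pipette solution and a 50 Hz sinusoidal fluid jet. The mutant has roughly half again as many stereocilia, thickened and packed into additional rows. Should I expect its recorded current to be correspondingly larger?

Differences in age or cochlear position would be the usual objection, but both are matched here.

What bothers me is that the trait under study also changes how the specimen receives the test stimulus. When that happens, a reading reflects delivery as well as capacity, and compensating with brute force can wreck the thing being measured.

Thick, packed stereocilia can move poorly in the jet, so some rows probably get too little deflection. Turning up the sinusoid can pull the rows apart before all the channels are recruited. I therefore expect the recording to understate any increase, possibly to the point of matching controls. Stereocilia counts can't tell me the true size.

To get closer, I'll keep the amplitude below whatever separates rows in pilot cells, and deliver a burst, a step toward the tallest row, and the same burst again. A 100 ms step at a quarter of peak drive is a reasonable first guess, to be raised cautiously. I'd look for a second-to-first ratio above one in mutants and near one in controls. The benefit of the step is uncertain in our line, so I'll let our own ratios establish the gain, and label unsaturated responses as lower bounds.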